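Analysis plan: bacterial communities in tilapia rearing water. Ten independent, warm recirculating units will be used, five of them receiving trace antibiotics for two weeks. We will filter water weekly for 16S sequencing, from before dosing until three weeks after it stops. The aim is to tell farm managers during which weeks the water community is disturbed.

Dosing dates will be recorded separately from community status. In cool, rapidly flushed carp tanks, low-dose shifts can take two weeks to emerge and mostly fade after one clean week, though some taxa stay depleted. Our units may follow another timetable. We will freeze every filter and first sequence baseline, final-dose and first-washout-week samples, comparing treated-to-control with control-to-control Bray–Curtis distances within dates at equal depth. Those results will guide further sequencing. We will report disturbance only for weeks showing excess divergence or taxa depleted relative to that week's controls.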